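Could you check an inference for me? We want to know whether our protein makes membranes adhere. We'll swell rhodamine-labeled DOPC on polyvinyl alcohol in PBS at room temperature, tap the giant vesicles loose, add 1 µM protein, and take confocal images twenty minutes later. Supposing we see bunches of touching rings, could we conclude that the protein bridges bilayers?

The outcome you're scoring is one that the preparation might supply by itself. Objects that grow pressed together and are knocked off together can look just like objects that met and stuck afterward.

At the salt concentration of PBS, DOPC swells into crowded hemispheres that remain attached to the film. Tapping, which yields single vesicles in low-salt buffer, then yields tightly packed groups. The reason is uncertain, though salt may affect how stiff the bilayers are and how far apart they sit. Your bunches could therefore predate the protein, and you might credit an inactive protein with bridging.

You need to start from isolated vesicles. Spread only about 1.3 µg of lipid per cm², which is 5 µl of 1 mg/ml over a 22 mm circle. After swelling in 1 ml, lift the vesicles off by gently pipetting 200 µl up and down just above the film. Don't tap, and don't sonicate, which gives smaller, damaged vesicles. Transfer with a cut tip and confirm that they are single, reducing the lipid further if they aren't. Only then add protein to one portion and buffer to another.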